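This method is for mapping a kinase's target residues on a bacterially expressed substrate by mass spectrometry (MS). Crediting every identified phosphosite to the kinase can overstate the evidence, as sites can appear with no kinase added. With human α-synuclein from E. coli, incubated overnight and analysed with phosphopeptide enrichment, about half the sites found with the kinase PKR also appear with ATP alone. These shared sites can still be real targets. Detection in that system is intermittent, with or without kinase, and a single control misses roughly half the shared sites.

The source of the signal is unknown. The substrate may be phosphorylated in the host or by a contaminating kinase, or the hits may come from the analysis, through carryover or false assignments.

Results differ between labs, so check your own batch. Incubate it with ATP, with and without kinase, in at least three separate reactions each, and digest, enrich, measure and search them identically. Inject a blank and the controls first, then tabulate how often each site appears in each condition.

One way to run this is to incubate at 50:1 substrate to kinase for 18 h at 37°C, then spike 20 μg of substrate with 2.5 μg β-casein and 27.5 μg bovine serum albumin. Digest with Asp-N (1:200 w/w) and then trypsin (1:25 w/w), each overnight at 37°C. Enrich 90% on TiO2 and analyse the rest directly.

If the controls show sites, first try crediting the kinase only with those that rise reproducibly above them. Extract each phosphopeptide's peak area in every run, including runs where it was not identified, normalise to the β-casein, and require a rise larger than the scatter between replicates. Absence from a few controls is not proof: a site detected with probability p escapes n independent runs with probability (1 − p)^n, about 30% for p = 1/3 and n = 3.

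Confirm key sites independently. One way is to compare radiolabelled ATP incorporation into wild-type substrate and alanine mutants, alongside kinase-only reactions. This counts only newly added phosphate, but removing one real site among many may barely lower the signal. To trace the control signal, analyse no-ATP and phosphatase-treated substrate.

The figure of one half applies to α-synuclein with PKR. For other proteins, kinases, hosts or shorter incubations, include the inexpensive controls anyway, and see what they show before investing in mutants.

When replicated controls are clean, assign reproducible sites directly to the kinase preparation. By default, run the controls with every substrate batch, and report shared sites as possible targets until their rise is measured.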